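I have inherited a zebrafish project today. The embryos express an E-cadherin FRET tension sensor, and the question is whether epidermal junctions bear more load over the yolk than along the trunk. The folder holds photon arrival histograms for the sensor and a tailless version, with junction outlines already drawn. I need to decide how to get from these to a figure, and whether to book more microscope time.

Each histogram collects donor photons, which arrive later when tension reduces FRET, along with fast tissue autofluorescence. An average lifetime could therefore just map the yolk's glow.

I'll fit each whole field with two exponentials convolved with the instrument response, using Poisson likelihood, and keep the second only if supported. Then I'll fix the fast lifetime and response, refit both amplitudes and the slow lifetime per junction, and report only that lifetime. One automatic goodness-of-fit rule will trim late background.

Can I call tailless zero force? Such controls usually read shorter than their sensors, embryos included. But nuclear envelope controls in mouse embryos can read longer. That evidence is narrow, so I'll compare my own means. Tailless must also reach the junctions and read alike over yolk and trunk.

I do need microscope time, for a donor-only construct, which should read longest, and for Rho-kinase inhibitor against vehicle. If tailless passes those checks, reads shorter, and inhibition moves the sensor towards it, even partway, I have a baseline. My figure will compare the sensor between regions, with embryos as replicates.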